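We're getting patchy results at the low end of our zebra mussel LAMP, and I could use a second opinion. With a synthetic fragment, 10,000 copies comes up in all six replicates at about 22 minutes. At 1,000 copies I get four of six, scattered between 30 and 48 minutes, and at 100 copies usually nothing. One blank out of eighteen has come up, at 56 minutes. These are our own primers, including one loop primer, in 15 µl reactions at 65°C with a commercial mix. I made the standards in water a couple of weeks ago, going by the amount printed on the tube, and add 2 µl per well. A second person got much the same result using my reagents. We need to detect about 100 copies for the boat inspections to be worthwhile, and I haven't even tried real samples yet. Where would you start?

I'd start with the standards. Dilute DNA stored in water gets lost to tube walls, and the printed amount is only approximate, so your 1,000 copies could be far fewer. Your colleague used the same reagents, so their result doesn't rule that out.

1. Remake the series. Measure the stock by Qubit if it's concentrated enough, then dilute in low-bind tubes using 10 mM Tris, 0.1 mM EDTA and about 10 ng/µl carrier, such as tRNA. Check that your numbers mean copies per 2 µl. Run old and fresh series together, with eight replicates at 1,000, 300 and 100 copies, plus carrier blanks. If the fresh ones work, freeze concentrated single-use aliquots and dilute on the day.

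2. If nothing changes, speed up the assay, since 22 minutes for 10,000 copies is somewhat slow. Add the second loop primer if there's room, try 61 to 67°C, then compare 6 and 8 mM total magnesium if your mix allows. HPLC-purified FIP and BIP sometimes help, as does heating template and primers to 95°C for three minutes and chilling before adding the mix. Judge by hit rate at 300 copies.

3. If you're still tenfold short after that, redesign. Screen three or four sets with both loops, alongside a published zebra mussel set, and check them against quagga DNA. You could include a few versions of your current FIP and BIP with F1c and B1c both trimmed from their 5' ends to between 12 and 17 bases. That can speed a set up, but may not improve detection, so again judge by hit rate.

4. Get more target into each reaction. Going from 2 µl to 5 µl in a 25 µl reaction gives 2.5 times as much, and filtering more water or eluting smaller can gain more. Spike a few real extracts now, since inhibition may limit this.

One blank at 56 minutes looks like ordinary late background, though a melt matching your positives would suggest stray template. A cutoff around 40 to 45 minutes should exclude it once the positives are faster. Before inspections, aim for at least 19 of 20 detections at 100 copies in real sample matrix.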